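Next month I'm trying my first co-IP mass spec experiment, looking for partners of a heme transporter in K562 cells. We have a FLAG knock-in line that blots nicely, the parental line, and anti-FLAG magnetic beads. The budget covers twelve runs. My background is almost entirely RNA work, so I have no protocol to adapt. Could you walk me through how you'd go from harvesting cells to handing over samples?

I'd run a native IP comparing knock-in and parental cells in two detergents, with three independent cultures each. First, spend a week on a Western pilot comparing 1% DDM, digitonin and GDN. If only one recovers the transporter well, use six replicates per line. Ask the facility now which sample format they accept.

1. Harvest about 50 million cells per sample, below one million per mL, at 300 g for five minutes. Wash twice in cold PBS and snap freeze, so you can process everything together.
2. Lyse in 1 mL of 50 mM HEPES pH 7.4, 150 mM NaCl, protease inhibitors and 1% detergent. Rotate for 45 minutes at 4°C. Omit DTT, which damages the antibody.
3. Clear at 20,000 g for 20 minutes, equalize protein by BCA, and save 2% as input.
4. Add 30 µL of equilibrated bead slurry and rotate for two hours at 4°C. Save the unbound fraction.
5. Wash quickly four times with 1 mL of cold buffer containing 0.03% DDM, 0.1% digitonin or 0.02% GDN. Change tubes at the last wash to leave adsorbed protein behind.
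6. Elute twice for 30 minutes in 40 µL of wash buffer with 150 µg/mL 3xFLAG peptide. If recovery is poor, use SDS and accept more background.
7. Blot input, unbound and 10% of the eluate, and silver stain another 10%. Warm gel samples at 37°C, since boiling aggregates transporters. Look for bait depletion and strong recovery.
8. Freeze the rest in low-binding tubes and submit on dry ice with the buffer recipe. Request S-Trap or SP3 cleanup, trypsin digestion and label-free quantification in randomized order.

Treat keratin as you would RNase, and avoid Triton and NP-40, which interfere with the MS. Rank hits by enrichment over parental using SAINT or limma, then check them against the CRAPome. If only the bait appears, try crosslinking cells with 0.5 to 1 mM DSP next time.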